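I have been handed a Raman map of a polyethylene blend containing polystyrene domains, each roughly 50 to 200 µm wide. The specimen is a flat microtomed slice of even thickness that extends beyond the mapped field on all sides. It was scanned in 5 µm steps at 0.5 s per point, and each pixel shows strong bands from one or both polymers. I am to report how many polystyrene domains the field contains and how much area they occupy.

Clustering a quick map and counting pixels can read low, because loose particles give feeble edge spectra that go unassigned. That would call for optical sizing and a longer spectrum from each centre. My slice, though, gives strong signal everywhere, including across domain boundaries, so nothing drops out.

I will cluster as usual, give mixed pixels to the dominant polymer, count connected polystyrene regions and multiply their pixels by 25 µm². Reports of mapping losses are inconsistent, so a glance at the boundary labels is worthwhile, but no adjustment is called for.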